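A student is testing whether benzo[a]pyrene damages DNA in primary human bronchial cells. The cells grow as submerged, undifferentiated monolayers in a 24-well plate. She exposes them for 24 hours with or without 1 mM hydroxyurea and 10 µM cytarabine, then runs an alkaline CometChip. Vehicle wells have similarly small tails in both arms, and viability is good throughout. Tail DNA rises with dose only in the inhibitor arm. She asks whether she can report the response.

**1. What would be wrong with hastily rejecting this run for using too much inhibitor?**

It would discard a valid result. That concern arises in bronchial cultures differentiated at the air-liquid interface, where the standard pair damages vehicle controls and narrows the detection range. For those cultures, one titrates downward around 0.25 mM hydroxyurea and 2.5 µM cytarabine.

**2. Which fact settles whether she needs that adjustment?**

Her cells are undifferentiated monolayers, which generally tolerate 1 mM and 10 µM. Her controls agree, since adding the inhibitors left the background low and the cells healthy. She should keep the usual concentrations.

**3. How should she analyze and report the data?**

She should take the median percent tail DNA for each culture, compare each dose with the vehicle from the same arm, and confirm the trend in independent repeats as usual. She can report DNA damage consistent with excision repair, because the inhibitors turn normally brief repair gaps into persistent breaks. The negative arm without inhibitors is expected. The assay does not identify the adduct.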